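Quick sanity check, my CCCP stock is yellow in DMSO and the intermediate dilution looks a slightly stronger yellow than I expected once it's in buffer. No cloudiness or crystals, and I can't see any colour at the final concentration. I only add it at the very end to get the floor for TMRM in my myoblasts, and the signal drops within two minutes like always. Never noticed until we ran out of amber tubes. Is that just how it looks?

Yes, that's just how it looks. CCCP is yellow, and it's a weak acid with a pKa of about 6, so in buffer at pH 7.4 most of it becomes the more strongly coloured anion. That's why the intermediate looks yellower than you'd expect from the dilution. At the usual final concentration of a few micromolar, there's too little to see, and the amber tubes were simply hiding the colour in the earlier steps.

With no precipitate and the same prompt TMRM drop, there's no reason to replace it. Clear tubes are fine if you wrap them in foil or keep them in a box. Keep the DMSO stock in small aliquots at minus 20 °C, make the buffer dilution on the day, and carry on as you are.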